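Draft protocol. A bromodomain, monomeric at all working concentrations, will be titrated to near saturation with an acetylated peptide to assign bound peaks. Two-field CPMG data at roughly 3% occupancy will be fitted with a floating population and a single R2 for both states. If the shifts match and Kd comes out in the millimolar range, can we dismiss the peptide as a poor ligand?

Comments. Self-association is the familiar concern, but this protein stays monomeric. However, an untested equality is built in, and fits conceal false premises by distorting other estimates. In spatial memory research, presetting how many points attract remembered locations can misplace those points.

Even weak peptides can exchange among bound poses, raising bound R2. An equal-R2 fit then understates the population and can inflate Kd tenfold despite accurate shifts, so we might reject a useful ligand. For this bromodomain, that suspicion needs checking.

1. Look for peaks remaining weak near saturation, beyond residual free-bound broadening.
2. Derive Kd from titration lineshapes and compare it with the dispersion value.
3. Fix the population from the titration Kd and concentrations, float bound R2, and see whether large values coincide with weak peaks.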